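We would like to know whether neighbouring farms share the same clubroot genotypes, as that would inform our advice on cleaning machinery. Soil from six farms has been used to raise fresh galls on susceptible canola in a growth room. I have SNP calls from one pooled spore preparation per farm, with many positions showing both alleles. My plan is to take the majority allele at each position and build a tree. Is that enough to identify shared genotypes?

Majority alleles from a mixture can combine into a genotype that exists nowhere, and they conceal shared minority types. You need several uniform isolates per farm. Single spores establish too rarely to supply them efficiently, so raise each from one infected root cell. Its thousands of spores usually infect, and the progeny are generally close to uniform.

Free the cells from mature galls with 1% cellulase and 0.5% pectolyase in protoplast buffer for 90 minutes. Take only intact, undivided cells, and wash them until no loose spores show. Disrupt each separately with beads, inoculate a pot of susceptible seedlings, and collect galls after five weeks.

Sequence purified spores from isolates and source populations to at least 40×, filtering all alike at depth of at least 10 and minor-allele frequency of at least 5%. Build the tree from isolates in which mixed calls make up about 1% or less of called SNPs. Check every one, as support comes from a single laboratory. Failing to find a genotype on a farm does not establish its absence.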